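Does treating two samples alike make them comparable?

Nematodes reared at 20°C respond to heat shock by forming large stress granules in the core of the gonad. Those reared at 24°C seldom do, although the shock is identical. Acclimation is a possible explanation, but the mechanism remains unknown.

Certain primate retinal cells can respond more strongly to a faint flash in darkness if they have previously seen background light. The darkness is unchanged, but the exposure has probably weakened the circuit's usual suppression of small signals.

In each case, an earlier environment shows through a uniform test.

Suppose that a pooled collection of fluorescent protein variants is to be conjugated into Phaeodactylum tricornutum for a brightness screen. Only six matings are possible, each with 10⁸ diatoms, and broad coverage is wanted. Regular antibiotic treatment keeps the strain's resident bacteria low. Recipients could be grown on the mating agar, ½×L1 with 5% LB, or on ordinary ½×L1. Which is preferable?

Fixing the cell number makes the routes look equivalent, but counting cells does nothing to undo their past. Growth medium here occupies the place of rearing temperature or earlier light, and conjugation is the test. The analogies give no direction, but in this diatom ordinary plates yield about half as many exconjugants, so a rare bright variant is more likely to be missed.

Choose the mating agar. It roughly doubles the harvest and, separately, the exconjugants per cell, perhaps through altered physiology. This rests on a single strain with low bacterial numbers, so a culture need not be bacteria-free to benefit. Include 50 mL LB and 500 mL L1 in each litre of 1% agar, grow for four days at 18°C in the light, and inspect for bacterial overgrowth. Then use 200 µL at 5 × 10⁸ cells/mL per mating.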